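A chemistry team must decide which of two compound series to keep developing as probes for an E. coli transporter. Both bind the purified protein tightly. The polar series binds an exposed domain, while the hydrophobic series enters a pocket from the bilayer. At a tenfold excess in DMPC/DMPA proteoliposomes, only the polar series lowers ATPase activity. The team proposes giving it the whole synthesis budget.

Only the apparently inactive series must pass through short, saturated lipids.

**Should it be dropped?** Not yet. These lipids can raise the required dose roughly thirtyfold, possibly through poor penetration, although evidence is sparse.

**What should decide the budget?** Compare titrations in DMPC/DMPA and native-like POPE/POPG (4:1), from equimolar to at least 300-fold. Match lipid-to-protein ratios and preincubation, and use separate solvent controls. Low-dose inhibition in POPE/POPG keeps the series in contention.

**Why not just add more compound?** Heavy loading can mimic inhibition through aggregation or bilayer disruption.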